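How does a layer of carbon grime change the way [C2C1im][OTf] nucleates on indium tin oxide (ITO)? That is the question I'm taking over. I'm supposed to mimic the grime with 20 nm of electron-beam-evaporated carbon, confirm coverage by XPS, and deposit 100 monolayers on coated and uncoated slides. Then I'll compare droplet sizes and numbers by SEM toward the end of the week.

I mustn't read every small droplet as nucleation on carbon. With this liquid, ITO already shows in the gaps at 100 monolayers, despite good XPS beforehand. That comes from looking at micrographs, and no dose is proven safe, so I'll start lower and check. I'll compare gaps and edges at high magnification with dosed bare ITO and an undosed coating handled alike. If both coatings are open, I'll fix my preparation. If just the dosed one is, I'll use less liquid. I'll compare nucleation only at equal doses that leave the carbon whole, skipping edges.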